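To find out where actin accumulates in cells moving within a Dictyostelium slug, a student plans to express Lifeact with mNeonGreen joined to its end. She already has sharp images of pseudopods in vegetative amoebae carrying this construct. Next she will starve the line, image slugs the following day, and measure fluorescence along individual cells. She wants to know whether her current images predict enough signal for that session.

Suppose a cell makes fluorescent probe at rate s and removes it with rate constant k. Its amount P follows dP/dt = s − kP and approaches s/k. With imaging held constant, the fraction of brightness retained is roughly:

R = [s(slug) / s(vegetative)] × [k(vegetative) / k(slug)].

Vegetative images reveal neither slug term, so they cannot answer her question. Indeed, mNeonGreen with an unoccupied C-terminus can become much dimmer in slugs, possibly because degradation raises k. A different promoter would leave k unchanged.

She should occupy that terminus by building mNeonGreen-linker-Lifeact. Where a fluorophore has to be last or unfused, she should choose Achilles.

The equation also supplies a test, which she needs because findings differ among laboratories. Constructs sharing a vector and promoter should have similar synthesis ratios, so large differences in R implicate the protein. She should compare both orders with an Achilles fusion, itself unproven with Lifeact. For each, R is the background-subtracted median from the fronts and rears of about ten undiluted slugs, divided by the corresponding vegetative median. She should reject designs falling far below Achilles.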